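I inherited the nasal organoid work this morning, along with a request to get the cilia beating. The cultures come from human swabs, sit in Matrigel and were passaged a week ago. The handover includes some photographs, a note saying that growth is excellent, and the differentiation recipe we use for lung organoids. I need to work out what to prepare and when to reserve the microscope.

Before borrowing that recipe, I should ask what it takes for granted. Lung organoids expand with open centers, whereas mine will mostly be solid. Since cilia develop on the inner surface, they would probably have nowhere to move, however good the growth looks.

My priority is therefore a lumen. I will allow three more days of expansion, take baseline pictures, and give four days of Advanced DMEM/F-12 with nothing except 1% each of HEPES, GlutaMAX and penicillin/streptomycin. That means no growth factors and no DAPT yet. I will refeed at the midpoint.

Both the hollow fraction and cavity size should rise. Then comes complete PneumaCult-ALI with 10 µM DAPT, fresh every other day, and the microscope 6–10 days afterward. I will tally every organoid at 400×. If few beat, I will look for closed centers before extending DAPT.

I cannot assume this transfers to our donors, because reports from other groups are mixed. A few parallel wells on the unmodified lung recipe will let me check.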